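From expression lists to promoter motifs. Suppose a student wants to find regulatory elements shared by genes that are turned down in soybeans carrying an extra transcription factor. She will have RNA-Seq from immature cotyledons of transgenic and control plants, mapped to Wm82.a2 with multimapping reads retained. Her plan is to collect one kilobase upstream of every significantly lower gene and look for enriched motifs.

A motif search assumes that its inputs are promoters of regulated mRNAs. Here, as much as a quarter to a third of the lower list can be ribosomal DNA annotated as ordinary genes, which survives significance and fold-change cutoffs. The student should therefore compare every hit's sequence with nuclear and organellar rRNAs, examining marginal matches individually. She should then tabulate higher and lower hits with and without the matching models. Ribosomal protein genes make real messages and stay, as their own class. Only the non-rDNA genes should contribute upstream sequence to her search.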